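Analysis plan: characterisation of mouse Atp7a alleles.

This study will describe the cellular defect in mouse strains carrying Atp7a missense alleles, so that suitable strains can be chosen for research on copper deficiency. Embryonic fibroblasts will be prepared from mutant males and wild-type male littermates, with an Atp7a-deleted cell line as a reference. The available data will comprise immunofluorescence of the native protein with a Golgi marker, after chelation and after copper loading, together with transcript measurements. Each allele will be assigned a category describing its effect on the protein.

No allele will be classed as protein-deficient from images alone. Detection of native ATP7A depends on its concentration in the trans-Golgi network, so dispersed protein may be indistinguishable from none.

Golgi staining that clears with copper will be scored as regulated trafficking, and staining that persists will be scored as trapping. Lines blank under both treatments will remain unresolved, with dispersal as the provisional explanation where RNA is normal.

Every unresolved line will undergo Western blotting alongside wild-type and deleted cells, and this result will determine its category. A normal band will be classed as failure of Golgi concentration. A reduced or absent band will prompt both transcript quantification and sequencing of RT-PCR products across the affected exon, since exon skipping can leave total RNA unchanged. If both are normal, instability will be suspected and cultures grown at 30 °C and 37 °C will be compared on one blot.

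These expectations derive from limited human material. We will check that they apply by testing whether copper dims wild-type mouse staining while leaving its band essentially unchanged.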